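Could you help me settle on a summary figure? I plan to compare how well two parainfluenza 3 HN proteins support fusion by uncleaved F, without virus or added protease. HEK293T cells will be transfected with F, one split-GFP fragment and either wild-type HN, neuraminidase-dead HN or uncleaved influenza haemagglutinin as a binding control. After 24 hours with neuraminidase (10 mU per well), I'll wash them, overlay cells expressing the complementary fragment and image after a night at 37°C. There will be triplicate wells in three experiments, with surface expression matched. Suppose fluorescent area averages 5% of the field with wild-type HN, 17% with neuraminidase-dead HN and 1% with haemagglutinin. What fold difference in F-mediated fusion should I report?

Split GFP lights up only when the two cell populations share cytoplasm. HN binds sialic acid and triggers F, which merges the membranes. F must be cleaved to do this, so fusion without added protease implies that the cells' own proteases process some of the F you supply as uncleaved precursor. Both HN groups share the same F and cells. Once you wash out the added neuraminidase, wild-type HN can destroy its receptors and let go, whereas neuraminidase-dead HN stays engaged and has more opportunity to trigger F.

Could that prolonged attachment produce GFP signal by itself? HN has no membrane-merging machinery, and holding cells together does not mix their contents. Your haemagglutinin wells also tether cells overnight and give only 1%, so adhesion is not a credible explanation for 17%.

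Subtract that 1% as background, giving (17 − 1)/(5 − 1) = 4. Report about fourfold more F-mediated fusion, measured as fluorescent area, with neuraminidase-dead HN than with wild-type HN at matched surface expression. The uncorrected ratio is 3.4, so state that you subtracted background and show all three raw values. Average the triplicates, calculate the ratio within each experiment, and give the spread across the three experiments. In the legend, describe the condition as "F without added protease", since the molecules that drive fusion will have been cleaved.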